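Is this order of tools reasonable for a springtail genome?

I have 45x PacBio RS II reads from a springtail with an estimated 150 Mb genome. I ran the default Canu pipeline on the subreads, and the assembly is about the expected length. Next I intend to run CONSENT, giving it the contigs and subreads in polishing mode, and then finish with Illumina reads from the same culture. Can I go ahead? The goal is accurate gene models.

**Best answer:** Yes, that order is fine. The known trouble between these programs arises when CONSENT corrects reads beforehand and Canu assembles them with its own correction disabled, which can badly fragment and shrink the assembly. You are applying CONSENT to contigs that Canu has already built from raw subreads, so it cannot affect which overlaps Canu accepted. Polish as planned and follow with the Illumina reads. As with any polishing, confirm that base accuracy and gene completeness improve while total length stays about the same.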